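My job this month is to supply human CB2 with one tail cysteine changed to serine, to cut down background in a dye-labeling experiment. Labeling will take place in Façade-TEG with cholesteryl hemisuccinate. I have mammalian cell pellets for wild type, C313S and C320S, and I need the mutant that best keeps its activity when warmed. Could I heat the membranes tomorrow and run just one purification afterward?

That shortcut would steer me wrong. Swapping out the palmitoylated C313 barely shows in membranes, but it badly destabilizes CB2 in this detergent. C320S looks weaker in membranes and is nearly as sturdy as wild type once purified.

So I need all three proteins in the labeling detergent. I can warm them at 42 °C with 10 μM CP-55,940, move aliquots to ice over time, and divide the remaining G protein activation by its starting value. Whichever mutant lasts longer there gets the dye.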